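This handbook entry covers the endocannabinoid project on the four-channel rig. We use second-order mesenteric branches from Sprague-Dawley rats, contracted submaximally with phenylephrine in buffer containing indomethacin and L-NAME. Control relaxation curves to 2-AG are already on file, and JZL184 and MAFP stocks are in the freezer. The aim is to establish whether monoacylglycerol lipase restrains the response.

1. Choose 300 nM JZL184 or 30 nM MAFP. Micromolar concentrations may relax these vessels directly and imitate potentiation, which extra phenylephrine cannot correct.
2. Allow 40 minutes of incubation, because covalent inhibition accumulates even at low concentrations.
3. Before testing 2-AG, follow contracted segments with inhibitor or vehicle for one curve's duration, since the exact thresholds are uncertain. Use less inhibitor if it lowers tension.
4. Record the 2-AG curves. If they are unchanged, incubate longer or confirm enzyme inhibition first, because raising the concentration puts tone at risk.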